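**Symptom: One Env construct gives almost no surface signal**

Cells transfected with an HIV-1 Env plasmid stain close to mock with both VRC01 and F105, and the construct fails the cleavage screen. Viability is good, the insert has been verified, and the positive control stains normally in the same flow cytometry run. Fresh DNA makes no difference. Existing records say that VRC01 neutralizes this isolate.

**Possible cause:** The Env may be well expressed and cleaved, with its CD4 binding site shielded by the glycan at residue 197. Neutralization can persist despite very faint staining, and a ratio of two background-level signals says nothing about processing.

**Remedy:** Restain with 2G12 and PGT121 to see how much Env is present. Titrate PGT151 and PGT145 alongside F105, b6 and 39F. Subtract mock throughout, then express each signal relative to a marker that binds, either 2G12 or PGT121. Treat cleaved and uncleaved controls identically.

- If PGT151 is high and F105, b6 and 39F are low, reinstate the construct.
- If those three bind strongly, reject it as open or uncleaved.
- If only the expression markers bind, withhold judgment.

**Verification:** How often this fault occurs is unknown, so check your own construct. Disabling its cleavage site should raise non-neutralizing binding without altering expression. Plasma membrane Env, pulled down with a cleavage-independent antibody, should run mainly as gp120 beside an uncleaved control.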